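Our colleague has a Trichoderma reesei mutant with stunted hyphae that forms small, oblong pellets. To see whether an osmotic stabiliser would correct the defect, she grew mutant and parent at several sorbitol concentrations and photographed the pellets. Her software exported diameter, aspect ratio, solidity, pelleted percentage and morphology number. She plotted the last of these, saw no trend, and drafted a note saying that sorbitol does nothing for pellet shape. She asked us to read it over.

The conclusion is premature. Morphology number is roughly (solidity/aspect ratio)^1.5. If normal hyphae return in patches, they roughen the outline, and falling solidity can cancel a real gain in roundness.

She should plot each measurement separately, then rank concentrations by how closely diameter, aspect ratio and pelleted percentage approach the parent's in the same medium. Before counting lower solidity as deterioration, she should examine pellet edges for healthy tufts, damage or tracing errors. This explanation rests on limited observations in Aspergillus niger, so her own images must confirm it.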